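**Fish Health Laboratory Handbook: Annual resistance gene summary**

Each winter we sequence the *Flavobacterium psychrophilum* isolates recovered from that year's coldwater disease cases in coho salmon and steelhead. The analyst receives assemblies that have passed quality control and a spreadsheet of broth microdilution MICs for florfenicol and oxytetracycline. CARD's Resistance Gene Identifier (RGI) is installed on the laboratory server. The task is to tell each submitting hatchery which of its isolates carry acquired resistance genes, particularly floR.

The usual practice is to run RGI on its defaults and treat unlisted genes as absent, but this can miss real carriers. A few substitutions can drop a full-length, 99%-identical floR below its bitscore cutoff and into the Loose category, which is hidden. Steps 1, 2 and 4 matter most.

1. **Run `rgi main` with `--include_loose`.** Redo any default runs, because their tables omit the rows you need.
2. **Filter every category by identity and length.** For protein homolog models, start with at least 80% identity and 80–120% of reference length, and confirm that most of the reference aligns. Most Loose hits are distant relatives, and even a Strict hit can have low identity.
3. **Sort the unfiltered hits by identity.** A gap between close matches and background supports your threshold. Inspect intermediate hits and any with `Best_Hit_Bitscore` slightly below `Pass_Bitscore`, since these may be real variants.
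4. **Run ResFinder on all assemblies, retaining imperfect matches.** Its nucleotide search does not depend on CARD's cutoffs.
5. **Mark intact genes found by both tools as present.** Use direct alignment when they disagree. Note neighbouring mobility genes and unusual GC content, because both support acquisition.
6. **Check the calls against the MICs.** Resistance and floR can each occur without the other. For unexplained resistance, examine the annotation and accessory genes, listing candidates separately because their function is unproven. Point mutations, such as those in gyrA, require their own analysis.
7. **Enter negatives as "not detected".** State versions and thresholds, since cutoffs and defaults can change.

The filter values have not been validated, and there is too little evidence to say how often genes are missed. If we hold a known carrier of such a variant, run it through the pipeline after every update.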